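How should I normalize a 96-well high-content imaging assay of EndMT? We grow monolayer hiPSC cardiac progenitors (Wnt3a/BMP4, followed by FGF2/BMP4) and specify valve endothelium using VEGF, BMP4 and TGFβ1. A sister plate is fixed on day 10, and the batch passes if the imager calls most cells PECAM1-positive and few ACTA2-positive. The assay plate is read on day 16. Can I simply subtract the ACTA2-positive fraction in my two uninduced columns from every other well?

Passing a batch on its starting stain and subtracting the controls is the usual approach, but it assumes those controls stay endothelial. Yours may become largely mesenchymal by day 16, probably because BMP4 and TGFβ1 themselves promote EndMT. You would then subtract away much of the response, and the sister plate would give no warning.

Unless you have shown that your batches hold, change the differentiation. Seed day-4 progenitors onto Matrigel at 100,000 cells/cm², using E6 with 100 ng/mL VEGF-165 as the sole specification factor. Include 10 µM Y27632 for the first day and feed on alternate days. From day 10 to 16, the control columns stay on 100 ng/mL VEGF, while induced columns get 100 ng/mL FGF2 and 50 ng/mL TGFβ1 instead.

Then move your pass criterion to day 16. Have the imager score PECAM1, nuclear NFATC1 and cobblestone shape in the controls against the day-10 plate. Experience with this recipe is mixed across labs, and drift starts at different times, so fix uninduced plates on several days for each line.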